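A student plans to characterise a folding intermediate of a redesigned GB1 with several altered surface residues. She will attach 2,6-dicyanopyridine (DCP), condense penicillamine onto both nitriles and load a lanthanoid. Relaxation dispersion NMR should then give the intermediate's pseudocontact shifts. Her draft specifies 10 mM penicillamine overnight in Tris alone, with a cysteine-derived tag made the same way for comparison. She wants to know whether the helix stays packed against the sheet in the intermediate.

**1. Could she trust a conclusion about helix packing from samples prepared this way?**

No. Turning shifts into geometry requires a metal held at a defined site, and her draft is unlikely to finish building that site. On DCP-tagged GB1, neither nitrile reacts overnight with 10 mM cysteine in the absence of salt. Adding 300 mM NaCl, which possibly weakens electrostatic repulsion, brings only one into reaction. The second generally lingers when cysteine is under about 100 mM. Neither a redesigned surface nor a change to penicillamine justifies expecting better. She could end up attributing small shifts to a displaced helix when the fault lies in the tag.

**2. How should she prepare the samples instead?**

The essential change is to use 0.5 M cysteine or penicillamine together with 300 mM NaCl. With cysteine, this converts both nitriles on GB1 in half an hour and carries over well to ERp29 and maltose binding protein. Penicillamine can be used under the same conditions.

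After DCP attachment, she should wash out the remaining reagent by exchange into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl. In that buffer she should combine 50 µM protein, the chosen amino acid at 0.5 M, and 10 mM TCEP, which keeps the thiols reduced and avoids a cystine precipitate. She should set each mixture to pH 7.5 and allow 30 minutes at 25 °C.

**3. What evidence should she demand before starting the folding measurements?**

She needs an intact mass for each product, referred to the redesigned DCP-protein. Penicillamine contributes 132 Da per nitrile, making her target +264 Da. Cysteine contributes 104 Da, making the comparison target +208 Da. Half of either value identifies a single adduct. She should transfer the samples to low-salt buffer, add metal and begin the dispersion experiments only when they reach +264 Da and +208 Da respectively.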